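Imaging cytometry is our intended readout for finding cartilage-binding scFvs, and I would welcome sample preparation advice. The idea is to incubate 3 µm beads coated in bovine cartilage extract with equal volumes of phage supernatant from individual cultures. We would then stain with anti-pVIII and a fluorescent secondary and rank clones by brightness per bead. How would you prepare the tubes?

Equal volumes won't contain equal numbers of phage. In conventional flow on 300 nm aorta-extract beads, pelleting before anti-pVIII inflates background at high titres, making plentiful phage resemble specific phage. Delaying the spin and wash holds it down between 10^8 and 10^10 pfu/mL. Your beads and extract differ, so take that order as your starting point. Give the unwashed mixture 1 µg/mL anti-pVIII for one hour at room temperature, then pellet, wash once in PBS and apply the secondary. Confirm that scFv-free phage stay equally dim across that range, then rank your clones.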